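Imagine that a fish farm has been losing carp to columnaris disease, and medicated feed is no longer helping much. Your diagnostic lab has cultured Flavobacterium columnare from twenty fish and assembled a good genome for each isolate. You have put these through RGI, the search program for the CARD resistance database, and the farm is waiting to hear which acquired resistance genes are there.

Before you tell them that any gene is missing, ask what the program left out. RGI labels anything below a gene's bitscore cutoff as Loose and hides it by default. A few substitutions can be enough, so a full-length floR, 99% identical to the reference, can simply vanish.

Run it again with `--include_loose`. Expect plenty of junk, and keep hits with roughly 80% identity or better across most of the reference, treating that figure as a starting point. Then check every genome with ResFinder, accepting imperfect matches, and align the gene yourself wherever the two disagree.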